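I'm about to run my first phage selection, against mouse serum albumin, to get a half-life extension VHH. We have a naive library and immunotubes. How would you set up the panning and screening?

I'd run three rounds on coated tubes, keeping BSA and serum out of every reagent. Milk contains some bovine albumin too, so use purified casein or fish gelatin.

1. Coat overnight at 4 °C with mouse albumin in PBS, using 50, 20 and 5 µg/mL in successive rounds.

2. Block tubes and phage for an hour in 1% casein. Preclear in a blocked empty tube, then bind for 1 to 2 hours, starting with about 10^12 phage.

3. Wash 10 times with PBS containing 0.1% Tween, increasing to 20 in later rounds.

4. Elute with 1 mL of 100 mM triethylamine for 10 minutes, neutralise with 0.5 mL of 1 M Tris pH 7.4, and infect mid-log TG1. Titre against a no-antigen tube, looking for at least tenfold enrichment by round three.

5. Screen 96 clones each from rounds two and three against mouse albumin, human albumin and blocker, then sequence the hits.

6. Confirm that purified VHHs bind soluble albumin at pH 7.4 and 6.0 without blocking FcRn binding, since recycling depends on this. Affinities of tens to a few hundred nanomolar usually suffice.

If you'll need human cross-reactivity, use human albumin in round two. If hits recognise only coated protein, switch to biotinylated albumin on streptavidin beads, starting at 100 nM.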